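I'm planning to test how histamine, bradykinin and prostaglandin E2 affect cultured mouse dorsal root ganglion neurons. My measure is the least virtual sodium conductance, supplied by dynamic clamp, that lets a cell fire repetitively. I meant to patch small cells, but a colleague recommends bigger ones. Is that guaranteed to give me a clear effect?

In adult male rats, yes: this threshold drops by half to two-thirds above 30 µm, while small cells show an easily missed third or less. For mice it isn't established, so first try about eight cells per size class, with time-matched solvent controls. Find rheobase separately before and during exposure, measure the threshold per capacitance there, and subtract, keeping zeros. Unless your question concerns C-fibre nociceptors specifically, take whichever class clearly shifts more beyond drift. If both shift similarly, either serves. If neither shifts, check your mediators and recording conditions.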